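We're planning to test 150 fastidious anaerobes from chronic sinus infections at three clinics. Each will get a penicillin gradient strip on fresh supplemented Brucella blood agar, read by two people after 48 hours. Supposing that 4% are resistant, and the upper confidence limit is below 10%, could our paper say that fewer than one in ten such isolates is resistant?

You would be setting a ceiling with a method that substitutes for the reference. Confidence limits cover the luck of sampling, and second readers catch slips, but neither corrects a method that is consistently low. Its uncounted cases can put the truth above your ceiling.

Strips have that tendency with penicillin in fastidious anaerobes, though the cause is unknown. They can overlook roughly half the resistance seen by agar dilution, a figure too uncertain to use as a correction. Your 4% would probably be an underestimate.

Before making the claim, retest the susceptible isolates, or a random sample, by agar dilution at the same breakpoint, and base the estimate on that. If you can't, give the count and interval as "by gradient strip", and state that susceptible results were unconfirmed and the true frequency may be substantially higher.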